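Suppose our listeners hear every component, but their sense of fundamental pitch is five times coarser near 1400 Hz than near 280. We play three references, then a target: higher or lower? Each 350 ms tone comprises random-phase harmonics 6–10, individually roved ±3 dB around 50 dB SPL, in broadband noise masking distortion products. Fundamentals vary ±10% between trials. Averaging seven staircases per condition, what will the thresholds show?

Let's imagine we get tidy staircases but the wrong ratio. What could have slipped through? Within a trial, every harmonic moves with the fundamental, so listeners could follow a spectral edge, particularly harmonic six. Varying the fundamental between trials leaves that cue intact, as does masking distortion products. The level rove blurs overall brightness without hiding the edge's frequency.

To mislead us, though, the edge must give finer discrimination than pitch does. Near 280 Hz, our components span 1680–2800 Hz, the lower ones are resolved, and pitch thresholds might be roughly 1%, leaving an edge little advantage. Fivefold worse would be roughly 5%. Near 1400 Hz, the components span 8.4–14 kHz, where frequency discrimination is itself poor, typically several percent for tones in noise. To halve our ratio, listeners would have to judge the direction of roughly 2.5% shifts in an 8.4 kHz component, with its level changing and neighbours alongside. An unusually good listener might, but that is unlikely to be typical.

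We should therefore see thresholds roughly five times higher near 1400 Hz, expressed as a percentage of the fundamental. Edge listening may trim that ratio in some listeners, but should leave a large difference.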